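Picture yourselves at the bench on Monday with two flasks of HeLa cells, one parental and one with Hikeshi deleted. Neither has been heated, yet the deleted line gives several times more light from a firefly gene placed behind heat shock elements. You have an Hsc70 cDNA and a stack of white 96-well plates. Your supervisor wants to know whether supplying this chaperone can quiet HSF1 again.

Put a classical nuclear localization signal on that Hsc70. This one choice can decide whether your signal goes down or up. These cells have lost the chaperone's usual carrier, and the tag lets it ride in on importin-α/β to meet HSF1.

Couldn't you just flood the cell and count on leakage? Well, where does the flood collect? It collects in the cytoplasm, right beside firefly luciferase, a fragile enzyme that HSP70 looks after. Your light is roughly the rate of making enzyme multiplied by how long it stays active. So expect untagged Hsc70 to give you more light, the opposite of what you wanted.

Longer enzyme life is our best guess at why, and it remains unproven. You can test it on constitutive luciferase: apply 25 μg/ml cycloheximide for two hours and ask whether Hsc70 raises the fraction of light remaining.

So run dose series of nuclear, untagged and export-tagged versions, look at them under the microscope, and include Hikeshi add-back. When DNAJB1 and HSPA1A messages fall together with the light, you may say "repression."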